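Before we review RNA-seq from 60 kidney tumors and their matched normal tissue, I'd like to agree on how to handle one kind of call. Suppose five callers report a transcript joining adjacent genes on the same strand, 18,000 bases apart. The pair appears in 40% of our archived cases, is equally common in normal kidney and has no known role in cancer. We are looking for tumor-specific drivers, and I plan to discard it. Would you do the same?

Yes, I would. High archive frequency can mislead when a real driver looks common among old calls and is discarded despite caller agreement. That is known for one pair in a synthetic control, and it is why known pathogenic pairs with at least two supporting callers should be exempt from filtering.

Your pair, however, is just as common in normal kidney. That is evidence independent of the archive, and it means the call isn't tumor-specific, whatever produces it. The pair also has no known cancer role, so it wouldn't qualify for the exemption.

Its layout fits ordinary read-through, in which transcription continues from one gene into its neighbor. Five callers can readily agree on such a transcript because the RNA really is there. Their agreement doesn't show that it drives a tumor.

Apply the usual rules, removing pairs found in over 10% of past cases and same-strand neighbors under 200,000 bases apart. This call meets both conditions. Record those reasons along with its presence in normal tissue, and discard it.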